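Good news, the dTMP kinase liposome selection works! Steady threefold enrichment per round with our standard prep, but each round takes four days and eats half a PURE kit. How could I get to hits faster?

I'd spend one round improving enrichment, using smaller reactions. At threefold, taking a hit from 1 in 10,000 to about 10% needs six or seven rounds. At tenfold it needs three, saving about two weeks.

Make a 1:100 active-to-inactive mock library, compare the conditions below with your standard prep, and read both templates by qPCR. Include an inactive-only sample to show the background. Also pool separately made active and inactive liposomes 1:1, with DNase outside. Inactive DNA amplifying more there than alone indicates cross-feeding.

- Dilute the liposomes tenfold in matched feeding solution during incubation. I'd try this first because it needs no extra PURE, and any dTDP or dTTP leaking to inactive neighbours erodes enrichment.
- If your membrane lacks cholesterol, include a prep with 30 mol%, scaling the other lipids down proportionally. Nucleotides may escape despite their charge, and cholesterol tightens lipid packing. The gain is uncertain for your kinase, so run the 1:1 test with both membranes.
- Sample at about 2, 4 and 8 hours as well as your usual endpoint. Active templates can plateau while background catches up, so earlier may be both faster and more selective.
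- Load three- to fivefold less DNA, aiming for 0.1 to 0.3 templates per liposome. This reduces hitchhiking, but keep at least tenfold library coverage in round one.
- If the inactive-only sample amplifies, look for dTTP contamination or kinase activity in the reagents. If it gives substantial recovery without amplifying, tighten the washes and DNase treatment.

Combine the changes that help, judging them on active DNA recovery as well as enrichment.

To save PURE, keep the first library round at full scale, when losing rare variants matters most, then try quarter-scale preps. If your outer solution contains PURE proteins, replace it with a matched small-molecule mix. If you clone between rounds, switch to using gel-purified linear PCR product, which can save a day or two.

You can also stop selecting sooner. Sequence the input and each round, then test the 10 to 20 fastest-rising variants, or screen a 96-well plate once actives reach about 5%. If enrichment stays at threefold and you have a sorter, staining the DNA and collecting the brightest 1% within a narrow size gate may replace several rounds. Freeze some of every pool so that an overly harsh round only costs you one step.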